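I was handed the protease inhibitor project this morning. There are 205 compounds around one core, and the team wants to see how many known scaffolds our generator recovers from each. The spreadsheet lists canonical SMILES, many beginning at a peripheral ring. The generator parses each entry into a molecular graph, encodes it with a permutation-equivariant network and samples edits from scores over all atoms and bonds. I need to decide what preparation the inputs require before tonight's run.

Does it matter where these strings start? It would with a left-to-right SMILES model trained on randomised, aligned pairs, which tends to keep the opening and change the rest. There I would write the core first. But this generator works on graphs, and its edit scores do not depend on atom numbering, so respelling a compound changes nothing. I will use the spreadsheet as it stands. Then I will calculate the fraction of known Bemis–Murcko scaffolds recovered per input, leaving out its own, and take the mean.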